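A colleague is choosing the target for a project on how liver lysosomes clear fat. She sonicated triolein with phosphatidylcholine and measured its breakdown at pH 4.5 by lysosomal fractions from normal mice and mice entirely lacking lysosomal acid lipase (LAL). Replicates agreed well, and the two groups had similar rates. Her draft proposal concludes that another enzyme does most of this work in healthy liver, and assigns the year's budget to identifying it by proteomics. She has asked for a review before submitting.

The draft risks mistaking a poorly activated enzyme for an unimportant one, and spending a year on that premise. LAL needs negatively charged phospholipid, which her emulsion lacks. Other acid lipases manage without it, so knockouts can reach roughly normal totals. Nor do matching totals establish matching enzymes: the wild-type signal could still be mostly LAL, with compensation or different fraction composition sustaining the knockout signal.

Before committing the money, she should do the following.

1. She should make a second substrate containing 300 µM triolein, 45 µM phosphatidylcholine/phosphatidylinositol at a 3:1 molar ratio, and 17 µM bis(monoacylglycero)phosphate. This is the essential change. Triolein with 45 µM phosphatidylcholine serves as the comparator.
2. She should check lysosomal markers in both groups, because lipid-filled livers fractionate badly.
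3. Each dried mixture should be sonicated in 100 mM sodium acetate at pH 4.5, followed by addition of 5% fatty-acid-free albumin. Equal volumes of substrate and sample (50 µg protein) then incubate at 37 °C for an hour, with detergent matched throughout.
4. Every preparation should receive both substrates under three conditions: vehicle, 20 µM Lalistat 2 to block LAL, and 20 µM orlistat to block lipases broadly.
5. She should tabulate vehicle minus Lalistat as LAL activity, alongside the absolute resistant rate. The charged substrate should enlarge the genotype difference, Lalistat should leave knockouts almost untouched, and orlistat should eliminate most activity everywhere.
6. Any confirmation needs about 16(SD/Δ)² + 1 animals per genotype for 80% power, using the standard deviation and difference from her chosen emulsion.

How fully phosphatidylcholine hides the deficiency rests on little evidence, so her own paired measurements should guide the decision. If substantial Lalistat-resistant, orlistat-sensitive activity remains in normal liver, the search may be worthwhile, and phosphatidylcholine alone is the right emulsifier for tracking it. Her present data cannot show that it outweighs LAL.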